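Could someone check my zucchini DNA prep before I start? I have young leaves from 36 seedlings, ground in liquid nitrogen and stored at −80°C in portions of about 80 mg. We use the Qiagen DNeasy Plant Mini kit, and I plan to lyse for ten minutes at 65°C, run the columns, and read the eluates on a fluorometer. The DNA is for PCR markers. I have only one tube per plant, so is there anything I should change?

Best answer: Your plan is fine as written.

There is a case in which I would change it. When young squash leaves, zucchini included, go through the CTAB-based Norgen Plant/Fungi kit, heated lysis can cost more than half the recoverable DNA, and room temperature is the better start. The suspected reason, still unproven, is that heat dissolves mucilage and other polysaccharides that hinder binding to silica.

You are using DNeasy, however, and its lysis buffer is based on SDS. Omitting heat has no established benefit with that chemistry and might lower your yield, although the evidence for a loss is thin. Keep the heat block and follow your handbook:

1. Keep the powder frozen until you add 400 µL Buffer AP1 and 4 µL RNase A. Vortex until no clumps remain.
2. Incubate for 10 minutes at 65°C, inverting two or three times.
3. Mix in 130 µL Buffer P3 and leave on ice for 5 minutes to precipitate detergent, proteins and polysaccharides.
4. Spin for 5 minutes at 20,000 × g, then pass the supernatant through the QIAshredder for 2 minutes at the same speed.
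5. Transfer the flow-through without disturbing any pellet, and mix it with 1.5 volumes of Buffer AW1.
6. Load the DNeasy column in portions of up to 650 µL, spinning each for 1 minute at 6,000 × g or more.
7. Wash twice with 500 µL Buffer AW2. Make the second spin 2 minutes at 20,000 × g to dry the membrane.
8. Move the column to a clean tube, add 100 µL Buffer AE, wait 5 minutes, and spin for 1 minute.

Then dilute each sample according to its own fluorometer reading and set up your PCRs.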